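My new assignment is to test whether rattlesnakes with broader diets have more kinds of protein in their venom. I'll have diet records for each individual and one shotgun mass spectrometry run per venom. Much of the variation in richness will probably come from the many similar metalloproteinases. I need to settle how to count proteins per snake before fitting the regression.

Counting everything with two unique peptides could inflate richness, because a snake can yield such peptides for a metalloproteinase whose gene it lacks. For each family member, I'll compare the same peptides across snakes, looking at their abundance and their coverage of the sequence left after dropping shared and never-seen regions. Strong, nearly complete signal counts as present. Faint, spotty signal means probably absent, though possibly just barely expressed. I'll verify a selection against DNA and build the richness score from the clear positives.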